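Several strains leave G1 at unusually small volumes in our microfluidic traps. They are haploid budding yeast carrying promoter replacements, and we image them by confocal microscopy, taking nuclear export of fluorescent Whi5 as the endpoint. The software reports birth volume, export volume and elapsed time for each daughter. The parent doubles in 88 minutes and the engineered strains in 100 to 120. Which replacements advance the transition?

Judge this from elapsed minutes. At these doubling times, daughters of equal birth size spend nearly equal times in G1, so slower growth alone lowers export volume. Split the birth-size range shared with the parent into ten bins, subtract the parent's median time from the strain's in each, and average. A negative value beyond the variation between parental replicates suggests an advance. A value near zero points to slow growth. Confirm that the parent's timing holds with your reporter when you slow it comparably using other carbon sources.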